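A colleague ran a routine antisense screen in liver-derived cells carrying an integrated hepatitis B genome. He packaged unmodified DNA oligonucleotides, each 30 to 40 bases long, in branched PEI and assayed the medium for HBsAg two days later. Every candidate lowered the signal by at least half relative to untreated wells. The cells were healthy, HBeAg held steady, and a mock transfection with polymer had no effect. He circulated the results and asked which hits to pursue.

None can be called a hit yet. Branched PEI and short DNA together can remove about half of secreted HBsAg without sequence targeting, toxicity or any movement in HBeAg. The screen should be repeated as follows.

1. Above all, include non-targeting DNA complexed with PEI, matched to each candidate for length, strandedness, backbone, dose and PEI-to-DNA mass ratio. Polymer alone, free oligonucleotide and plasmid complexes lack the activity and cannot serve as the baseline.

2. Anticipate the baseline from length. Expect roughly half the untreated signal at 30 to 40 bases, dose-dependent suppression at 20 and none at 10. A scrambled control that suppresses HBsAg is not necessarily faulty, and rescrambling is unlikely to help.

3. Titrate candidates and controls side by side. With longer oligonucleotides the background can stay nearly flat, so using less may not eliminate it.

4. Deliver both with a different reagent, verifying uptake with a fluorescent oligonucleotide. Favor a carrier whose control remains close to untreated wells.

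5. Score each candidate as 1 − T/C, with T its signal and C that of its matched control. A candidate at 40% of untreated against a control at 50% would have only 20% specific knockdown. The formula assumes that the effects multiply, so show both percentages too.

6. Measure viral RNA and HBeAg. A candidate meant to degrade RNA should reduce its transcript relative to the matched control and work in the second carrier. A fall confined to HBsAg and to PEI implicates the complex. Do not normalize to HBeAg until it is shown to be stable, because it also falls in some models.

The expected sizes rest on limited evidence, mostly from one producer line, so the new control wells must establish the local value. Interference with subviral particle assembly or release is a possible explanation, but it remains unproven.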